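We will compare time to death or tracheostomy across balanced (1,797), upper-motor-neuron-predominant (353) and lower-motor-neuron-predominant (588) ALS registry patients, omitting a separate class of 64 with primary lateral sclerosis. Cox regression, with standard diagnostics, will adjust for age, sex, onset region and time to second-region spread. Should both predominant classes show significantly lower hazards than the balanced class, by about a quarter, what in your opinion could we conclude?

I start with what a patient passes through: symptoms begin, months go by before diagnosis, a neurologist assigns a class, and disease spreads until breathing fails. The motor neurons keep degenerating throughout, so someone labelled upper-predominant may later look balanced. That does not invalidate a baseline label as a predictor, and death or tracheostomy remains a firm endpoint.

Could leaving out primary lateral sclerosis manufacture the separation? Those patients usually live much longer, but they form their own class. Removing them changes nobody's membership in the other three and affects those comparisons only slightly, through the shared baseline hazard and covariate estimates. They are about 2% of the registry, far too few to plausibly create a 25% hazard reduction that way. Merging them into the upper-predominant class would probably enlarge its advantage, so omission is the more conservative choice.

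I also wonder about the wait for second-region spread. It reflects the pace of the disease itself, so adjusting for it may remove part of a phenotype's survival advantage. It can also become known after follow-up begins, in which case it belongs in a time-dependent or landmark analysis. To explain away the result, though, its handling would have to favour both predominant classes substantially, and nothing given suggests that. I think it mainly makes the estimate a comparison between patients with similar early spread.

I would conclude that both upper- and lower-motor-neuron-predominant ALS carry a better prognosis than balanced ALS in this registry, with roughly 25% lower hazards of death or tracheostomy after accounting for age, sex, onset region and spread time. The classification thus adds prognostic information. This does not establish a causal mechanism or mean exactly 25% longer survival, but the association stands, and omitting the 64 patients does not undermine it.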